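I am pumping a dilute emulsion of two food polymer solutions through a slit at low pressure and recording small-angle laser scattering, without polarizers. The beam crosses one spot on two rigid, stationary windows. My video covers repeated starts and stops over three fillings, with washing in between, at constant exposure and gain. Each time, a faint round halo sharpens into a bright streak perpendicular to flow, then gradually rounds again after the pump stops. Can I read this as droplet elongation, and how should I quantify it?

Go ahead and treat the streak as scattering from structures elongated along flow, and analyze it unmasked.

Such streaks are doubtful when a rotating plate carries different patches of glass through the beam, because scattering from the fixture can then come and go as though the sample were changing. That calls for blanks at several plate angles. Your windows never move. The same glass is lit in the round patterns and the streaked ones, and you have no analyzer through which changing birefringence could reveal stray light. The gradual relaxation, repeated across fillings, is what deformed droplets should show.

1. Locate the beam center and define the flow direction as zero azimuth. Leave out the beam stop, and check that the streak does not saturate the camera.
2. For each pixel at distance r from the center, calculate θ = arctan(r/L), with L the distance from sample to screen. Then calculate q = (4π/λ)sin(θ/2), with λ the laser wavelength.
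3. Select a q band beyond the stop in which the streak is well resolved, and keep it for all frames.
4. Average intensity in azimuthal bins within that band, using the resting frames as your isotropic reference.
5. Measure the position, height above baseline, and full width at half maximum of both peaks. They should lie near 90° and 270°. Narrower peaks generally mean greater elongation or more uniform orientation.
6. Plot these quantities against time through each start and stop, and report their spread across fillings.

In the caption, give the wavelength, q band, flow rate, and flow direction, and mention that the pattern becomes round at rest. Keep the conclusion at the micron scale of the droplets. Any claim that the polymer chains themselves align would need separate support, such as birefringence or X-ray scattering.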